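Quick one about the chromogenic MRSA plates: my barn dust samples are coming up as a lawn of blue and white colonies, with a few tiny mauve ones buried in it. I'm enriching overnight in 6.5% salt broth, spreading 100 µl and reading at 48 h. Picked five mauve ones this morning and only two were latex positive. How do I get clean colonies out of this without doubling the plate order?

Swap the 100 µl spread for a 10 µl loop streaked for single colonies, and read at 18 to 24 h. Your plates are most likely overloaded, and by 48 h other organisms break through and can turn mauve.

If that isn't enough, work through these:

1. Salt alone lets enterococci, Bacillus and other staphylococci thrive. Transfer 1 ml of the overnight culture into 9 ml of tryptone soya broth with 3.5 mg/l cefoxitin and 75 mg/l aztreonam, incubate for 16 to 20 h at 37 °C, then streak. This costs a day but no extra plates, though it can lose some MRSA.
2. Very dusty samples may still be too heavy, so dilute the broth 1:100 before streaking.
3. Old or light-exposed plates lose selectivity. Check the batch with known MRSA and MSSA controls.

To choose quickly, try three troublesome samples on half plates, comparing neat, diluted and second broth streaks. Reincubate plates without mauve colonies to 48 h if the manufacturer allows it.

For today's plates, restreak mauve colonies onto ordinary blood agar and repeat the latex tomorrow, including the three negatives. Tiny, mixed picks from selective agar give unreliable reactions. Confirm with nuc and mecA PCR, adding mecC if needed, since resistant coagulase-negative staphylococci are common in barns.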